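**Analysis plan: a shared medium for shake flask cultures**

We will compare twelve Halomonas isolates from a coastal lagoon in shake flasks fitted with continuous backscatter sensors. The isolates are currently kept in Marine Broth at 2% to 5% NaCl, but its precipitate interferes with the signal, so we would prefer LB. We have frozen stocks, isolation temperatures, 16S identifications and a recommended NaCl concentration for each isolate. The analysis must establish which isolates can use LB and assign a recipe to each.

**Rationale.** Salt requirements depend on the base medium and are often higher in LB. Testing only the recommended NaCl level would overcount isolates needing marine ingredients, whichever instrument records growth. We will therefore vary NaCl before considering magnesium, pH or nutrients.

**Media.** The default will contain 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, even for isolates listed at 2%. A fallback with 20 g total NaCl per litre will run in parallel. Both totals include any salt in premixed powder. Every isolate will be tested, because 16S relatedness is a poor guide to performance.

**Precultures.** Isolates will be precultured in each test medium, with their original medium as a viability control, at 28 °C or 37 °C, whichever is nearer the isolation temperature. Failure will be scored only after 14 days from frozen stock, and only if the control grows.

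**Measurements.** Triplicate flasks will start at OD600 0.05 and run to stationary phase, typically two to six days. Each medium and salt level will have its own blank, and backscatter will be calibrated against OD600. Growth rate will be the slope of ln(calibrated OD600) against time over at least two hours of exponential growth within the sensor's usable range.

**Decisions.** We will choose between salt levels using both rate and maximum density, confirm growth by subculture in the same recipe, and record medium and NaCl together. Isolates failing at both levels will be tried at their recommended concentration, if different, and will stay in Marine Broth if that also fails. We will claim a nutrient requirement only if adding that component restores growth.

**Limits.** Support for these starting conditions comes mainly from microplate turbidity, so we will check flask results with offline readings. Growth may be poorer than in Marine Broth, and intermediate salt levels or magnesium might also work.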